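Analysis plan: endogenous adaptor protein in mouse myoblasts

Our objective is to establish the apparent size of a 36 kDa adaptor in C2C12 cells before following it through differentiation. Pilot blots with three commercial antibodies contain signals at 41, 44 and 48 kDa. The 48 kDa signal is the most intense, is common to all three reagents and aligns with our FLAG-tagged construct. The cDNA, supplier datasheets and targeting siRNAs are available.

All three signals will be evaluated separately, with no preference for 48 kDa. Overlapping immunogens could give our reagents a common cross-reaction, while FLAG could slow the construct disproportionately and bring it level with that off-target. A scarce adaptor might produce only a weak signal further down.

**Primary test.** We will confirm knockdown by RT-qPCR, load control and depleted lysates equally, and probe with every antibody. For each band and antibody, we will calculate the fraction remaining as depleted signal divided by control signal, both normalized to total protein.

**Antibody independence.** Reagents with overlapping immunogens will count as one line of evidence. If all overlap, we will add one directed elsewhere in the protein.

**Position.** Untagged, tagged and empty-vector transfections will occupy adjacent lanes, probed with anti-adaptor antibody. The untagged product will define the expected position.

**Decision rule.** We will accept a band that decreases on knockdown, reacts with antibodies to unrelated regions and agrees with that position. Bands unaffected by effective knockdown will be labeled probably nonspecific. If depletion is poor, we will report apparent sizes without assigning identities.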